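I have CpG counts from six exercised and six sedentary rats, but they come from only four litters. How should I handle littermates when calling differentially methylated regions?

Keep the rat as the unit of replication and include litter as a fixed blocking factor, provided exercise was assigned to individuals and the litters contain both treatments. Littermates share genetics and maternal environment, so comparing within litters removes that variation. Four litters are too few to estimate a random effect reliably.

Tabulate litter against treatment first. If every litter has both groups, fit ~ litter + treatment, which leaves seven residual degrees of freedom, and add sex if it varies. A litter with only one treatment contributes essentially nothing to the exercise estimate in this model. If whole litters were assigned to treatments, the two terms are confounded and you effectively have four replicates. In that case, summarise by litter and present effect sizes as exploratory.

I would use DSS, with DMLfit.multiFactor, DMLtest.multiFactor on the treatment term, and then callDMR. Supply methylated and total counts, merge the two strands of each CpG, and keep sites with at least five reads in five rats per group. Three CpGs and a 5 to 10 percentage point difference are reasonable starting filters, though you must calculate that difference separately. DSS does not control false discovery at the region level, so for that use dmrseq with litter as an adjustment covariate on whole-genome data. For reduced representation data or predefined promoters, edgeR's methylation workflow takes the same design.

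Before testing, inspect a PCA coloured by litter and batch, and remove CpGs overlapping known variants. This matters especially in outbred rats, where an inherited C to T change looks like lost methylation.

Finally, refit leaving out each litter in turn, and check that the leading regions keep their direction and approximate size. You can also shuffle treatment labels within litters to see how many regions arise by chance. If little survives correction, report ranked candidates and validate them in new litters split across both treatments.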